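Anyone weighing particles on a vibrating quartz sensor would assume that dividing energy loss by frequency shift cancels out how many have bound. For tethered particles, it doesn't. They interact through the liquid, so energy loss grows more slowly than the frequency shift, and samples that bind more seem to dissipate less per particle.

Now take a mouse ear given repeated ultraviolet light on one face. The shaded face seems a perfect control. Yet its deeper pigment falls, for unknown reasons, while that of the exposed face rises, so comparing the two exaggerates the gain.

The mechanisms are unrelated, but each division trusts a reference to behave in a way that it doesn't.

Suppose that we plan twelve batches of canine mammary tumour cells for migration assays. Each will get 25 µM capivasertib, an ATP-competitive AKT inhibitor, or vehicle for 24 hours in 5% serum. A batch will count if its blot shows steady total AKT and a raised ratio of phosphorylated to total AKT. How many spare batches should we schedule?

That depends on what makes a batch fail. Total AKT is our shaded face, assumed to be untouched although it is within the treatment's reach. Sustained exposure to these inhibitors can lower it in human cells, so we should suspect the same in dog cells. We would then discard successful treatments, and perhaps replace them with weak ones. As on the sensor, the ratio would also shift for a reason we hadn't intended to measure, though here we can simply choose another reference.

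So schedule about three independent pilots before budgeting for spares. Measure each band against actin. Pass batches with even loading and reduced downstream phosphorylation, using pS6 confirmed by pPRAS40, and allow lower total AKT without demanding it. Let the pilots set the direction for pAKT, which usually rises but can fall. Then fix the limits, and estimate the spares from failures under that rule.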